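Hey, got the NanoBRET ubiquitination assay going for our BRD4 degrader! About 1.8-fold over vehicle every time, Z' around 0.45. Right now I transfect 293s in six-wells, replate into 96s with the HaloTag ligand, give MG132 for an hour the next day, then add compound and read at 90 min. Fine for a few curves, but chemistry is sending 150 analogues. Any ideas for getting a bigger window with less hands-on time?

Try dropping the MG132 pretreatment, since it can raise the vehicle signal and drain the free ubiquitin your degrader needs. On one plate, compare none, co-addition and your current hour, reading kinetically for three hours with Vivazine to find the peak. Then try donor to HaloTag-ubiquitin DNA ratios of 1:10 and 1:100, as less donor often widens the window.

To save time, transfect one big batch in flasks and freeze assay-ready aliquots. Once a test thaw checks out, dispense straight into white 384-well plates with the ligand already mixed in.

Aim for Z' above 0.5, then screen at 10 nM, 100 nM and 1 µM to allow for hook effects, with your current degrader on every plate. If chemistry mainly needs a ranking, HiBiT-BRD4 degradation is easier, leaving NanoBRET for the best analogues.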